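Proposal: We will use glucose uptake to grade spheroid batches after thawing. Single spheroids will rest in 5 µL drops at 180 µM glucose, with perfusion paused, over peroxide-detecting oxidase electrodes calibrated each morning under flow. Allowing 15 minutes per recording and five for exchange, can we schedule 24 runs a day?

Review: This timetable assumes that a signal carried by a reaction product keeps pace with its source once rinsing ends. Where clearance is slow, however, a short recording is dominated by product made earlier. Peroxide can take hours to clear from a resting drop, so vigorous batches could show little apparent uptake and be rejected.

Not every setup is affected, so reserve a day to test yours before promising throughput. Use enzyme-free, hydrogel-coated electrodes in all drops, and leave some drops without tissue. Short slots are reasonable if enzyme-free current stays small and the empty drops read correctly after evaporation correction, though you should calibrate around every run. If peroxide is substantial, model it alongside glucose and obtain depletion from the rate constants of the evaporation-corrected current. Fifteen minutes is unlikely to separate the two exponentials, so book hours per run, plus a peroxide-only recording to identify the clearance rate.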